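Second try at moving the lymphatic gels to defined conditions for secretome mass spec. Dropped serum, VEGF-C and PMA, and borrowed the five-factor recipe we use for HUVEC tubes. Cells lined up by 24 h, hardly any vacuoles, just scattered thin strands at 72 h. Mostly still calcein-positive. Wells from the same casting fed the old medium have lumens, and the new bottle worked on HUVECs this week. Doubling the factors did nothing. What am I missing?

The five factors alone give dermal lymphatic cells mostly unstable cords, possibly through excess contractility or regression signaling. For lumens without PMA or VEGF-C, add 10 µM forskolin and 100 µM IBMX (raising cyclic AMP), 10 µM SB239063 (inhibiting p38) and 10 µM tubacin (inhibiting HDAC6) from the first feed.

Alternatively, PMA is also chemically defined and adds no protein background, so it can go back in at the old dose, typically 20 to 50 ng/mL.

VEGF-C is the next suspect, then serum lipids. Cell sources may differ, so split one casting into five-factor medium alone, plus the four drugs, plus PMA, plus VEGF-C (100 ng/mL), plus PMA and VEGF-C, and plus 1% serum, alongside the old medium. Score vacuoles at 24 hours and lumens at 72.

PMA alters secretion and shedding, and the four drugs probably do too, so match additives across samples. If that's unacceptable, or only serum rescues, build tubes in the old medium, wash with several long soaks, and collect in defined medium for 12 to 24 hours, checking that the tubes hold.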